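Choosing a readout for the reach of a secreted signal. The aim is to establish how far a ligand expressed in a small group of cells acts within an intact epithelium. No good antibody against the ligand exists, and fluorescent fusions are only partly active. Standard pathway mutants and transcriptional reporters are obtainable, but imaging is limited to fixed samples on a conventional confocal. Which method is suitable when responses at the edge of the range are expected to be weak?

Use single-molecule FISH or HCR against a direct target gene, around marked clones expressing the untagged ligand. This measures where the fully active ligand acts, works in fixed tissue on a conventional confocal, and can detect small increases over background. Single-molecule FISH is best for counting scarce transcripts in thin epithelia, while HCR gives brighter signals in thick or autofluorescent tissue.

Choose a target with low basal expression, ideally confirming it with a second. For single-molecule FISH, start with 30 to 48 probes in a red or far-red channel, a 60x or 63x oil objective, and z steps of about 0.3 micrometres. Include a membrane or junctional marker that survives hybridisation. Plot transcripts per cell against distance from the clone edge in roughly eight to ten specimens, treating each specimen as a replicate and avoiding neighbouring clones and endogenous sources.

Neutral clones at matching positions provide the baseline. Faint distant changes may be independent of the pathway, so also express the same ligand construct in tissue lacking its receptor. Give this control its own neutral-clone baseline, since the mutation can alter basal expression. Subtract each baseline, then define the range as the distance at which the response no longer exceeds the control's by a preset margin. This assumes similar nonspecific effects in both backgrounds. Report the decay length too, since the detectable edge depends on assay sensitivity and source strength.

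To distinguish direct action from a relay, make receptor-mutant clones within the responding zone. Loss of the response in distant mutant cells shows that they need to receive the ligand themselves. A membrane-tethered ligand, if active, should affect only adjacent cells, and probing for the ligand's own transcript checks that its expression has not spread.

A transcriptional reporter is the easier alternative for screening many genotypes. Antibody staining of a stable reporter is sensitive, but persistence in cells displaced by growth can exaggerate the range, so induce the ligand for a short, defined period or probe for reporter RNA. If the pathway has a good phospho-effector antibody, it provides a more immediate readout, although it often loses the faint edge.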